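Antibiotic selection is supposed to keep a plasmid in every cell. I read that with some constructs, Rhodopseudomonas cultures grow in kanamycin although most cells apparently have no plasmid. Possibly the killing is too slow and incomplete to stop those cells persisting.

Something similar affects T cells carrying an HIV reporter. Integrated copies per cell decline as the culture divides, probably because cells expressing the virus fall behind. In each case, what is scarce at harvest may once have been common.

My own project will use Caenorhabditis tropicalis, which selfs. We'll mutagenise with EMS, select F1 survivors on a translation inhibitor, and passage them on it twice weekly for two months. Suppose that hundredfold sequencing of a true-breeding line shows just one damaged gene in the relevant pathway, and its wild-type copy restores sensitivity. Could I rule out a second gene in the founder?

I'd be arguing from absence in a population that has had ample time to lose anything that hinders reproduction. Like kanamycin, my drug may not enforce the starting genotype. Like an expressed virus, a sterilising allele would lose ground.

The founder could have been heterozygous for two recessive mutations that protect jointly. With one fixed and sufficient, its partner in an essential gene could disappear, and no read depth would recover it. I'd wrongly exclude that gene. Even in C. elegans this history is inferred, so it needs testing here.

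Earlier sampling, which suits the T cells, is the remedy that transfers. I'll bank the founder's first offspring, sequence them unbackcrossed beside the parent, and keep heterozygous calls, including fractions well below 0.5. Despite the rescue, I'll drop the partner search only if one recreated allele reproduces the founder's survival when heterozygous.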